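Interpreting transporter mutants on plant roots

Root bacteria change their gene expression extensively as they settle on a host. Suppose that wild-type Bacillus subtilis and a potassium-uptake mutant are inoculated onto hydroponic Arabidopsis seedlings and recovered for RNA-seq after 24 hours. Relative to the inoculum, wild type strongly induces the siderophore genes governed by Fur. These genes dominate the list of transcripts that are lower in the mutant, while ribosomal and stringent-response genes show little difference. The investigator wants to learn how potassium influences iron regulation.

The first task is to establish that the mutant can still switch on a gene while on the root. Quiescent cells fall behind wherever wild type is inducing most strongly, which makes a general failure look like repression of one regulon. Normal housekeeping profiles offer no protection against this error. RNA-seq describes the composition of the RNA present, however little is being made.

1. Introduce an IPTG-inducible fluorescent reporter into each strain and demonstrate induction in culture. Constitutive fluorescence is unsuitable because old protein outlasts the activity that produced it.

2. Treat one batch of seedlings shortly after attachment and another at 24 hours, pairing each with vehicle. Use the briefest exposure that clearly distinguishes induced wild type from its control. Both times are essential, since the early one proves that the mutant receives inducer and can report it on roots.

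3. Locate every bacterium with an independent label. Taking the cutoff from vehicle samples, calculate for each biological replicate: responding fraction = reporter-positive cells / total cells. Even wild type may respond sparsely, so always use it as the time-matched reference.

4. Obtain viable counts from parallel roots to distinguish silence from death.

Living mutants that lose their early response are quiescent. A sustained response warrants a search for specific regulation or differences in local conditions. No conclusion follows when wild type is unresponsive.

To corroborate the outcome, remove fur from both strains and assay a target such as dhbA in iron-replete medium and on roots. Derepression of the double mutant in medium, with continued low expression on roots, shows that Fur is not the cause. Also test whether added potassium and, separately, transporter complementation restore expression and growth. Rescue points to potassium shortage but leaves a specific link unproven.

The precedent is limited to a single species in cultured macrophages, and quiescence is unlikely if the mutant is demonstrably growing or inducing other genes normally at 24 hours. Pending such evidence, describe the regulon simply as under-expressed.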